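Can a difference be reproducible and still mislead you? Take brain slices from adult and aged rats, rest them for four hours, and stimulate them slowly to weaken their synapses. The aged ones respond about half as much. Rest them for six hours and the gap nearly closes. The ability develops later in old tissue, possibly through shifts in resting calcium.

Or test which bacteria a phage can kill, ending the comparison when uninfected cultures level off. A phage that destroys its host after that point looks useless however often you repeat the screen. Each time, observation ends while the slower party is still on its way.

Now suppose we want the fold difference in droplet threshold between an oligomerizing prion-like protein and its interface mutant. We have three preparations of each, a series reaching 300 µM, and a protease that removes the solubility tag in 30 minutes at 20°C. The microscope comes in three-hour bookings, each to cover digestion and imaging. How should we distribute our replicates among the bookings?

Notice that the timetable imposes a cutoff, and that one competitor has been deliberately handicapped. The mutant is our aged slice, our late-killing phage. Three replicates could agree beautifully that it never condenses, and we would credit oligomerization with far too much.

What neither example can tell you is the scale. These weakly interacting proteins can stay clear for 10–12 hours after the tag is gone, probably waiting to nucleate. A clear well within one booking gives you neither a bound nor a fold change.

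So start the digests the evening before. For each replicate, set up both constructs together, seal immediately against evaporation, and keep them at 20°C. Book the microscope for a common incubation time of at least 12 hours, identical across replicates. Book it again at 24 hours, and if the lowest concentration with droplets has moved down, push the comparison later for every sample.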